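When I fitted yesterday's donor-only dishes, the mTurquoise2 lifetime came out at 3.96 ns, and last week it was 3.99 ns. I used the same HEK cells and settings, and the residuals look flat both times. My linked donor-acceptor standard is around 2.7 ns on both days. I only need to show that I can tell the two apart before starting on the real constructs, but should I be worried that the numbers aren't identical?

No, there's nothing to worry about. A difference of 0.03 ns is under 1%, which is ordinary day-to-day variation, and both values are right where mTurquoise2 should be, at about 4.0 ns. Small changes in temperature, background or the particular cells you picked can easily move it that much.

Your linked standard sits nearly 1.3 ns below the donor, about forty times the difference between days, and corresponds to an apparent FRET efficiency of roughly 32%. With flat residuals and the same separation on two occasions, you've shown what you needed to. Plot the individual cells for both constructs on both days for your records, and go ahead with the real ones.

Those will probably give smaller shifts, since only some donors will have an acceptor nearby. Keep a donor-only dish and the standard in each session, hold the temperature and fit settings constant, and compare against that day's donor value. Ideally, use the donor fused to your protein of interest as that reference, because the fusion and its location can shift the lifetime slightly without any FRET.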